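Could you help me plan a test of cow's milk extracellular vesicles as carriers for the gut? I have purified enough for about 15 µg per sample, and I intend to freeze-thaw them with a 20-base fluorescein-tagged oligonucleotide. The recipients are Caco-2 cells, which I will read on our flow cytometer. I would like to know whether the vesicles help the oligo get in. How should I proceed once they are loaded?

Most people would first ultracentrifuge away the unloaded oligo. With 15 µg, one spin can erase nearly all vesicle-associated signal, making a useful carrier look inert. Load in cell-compatible medium and put the entire mixture on the cells. Give control wells the same total oligo and buffer, without vesicles, in the same final volume. After four hours, wash the cells and subtract control fluorescence from vesicle-well fluorescence. Evidence for this loss is limited, so you can check yours by capturing vesicles on latex beads before and after a spin. Purify only with verified recovery.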